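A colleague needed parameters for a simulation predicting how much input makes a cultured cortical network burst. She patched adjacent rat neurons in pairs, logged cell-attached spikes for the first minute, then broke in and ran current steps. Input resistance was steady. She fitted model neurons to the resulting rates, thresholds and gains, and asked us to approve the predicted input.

The model may burst too easily, because its parameters were measured just after a mechanical stimulus. Pipette approach and sealing send a calcium wave through nearby neurons, making responders easier to fire for several minutes. Their input resistance does not shift, and switching to bath-filled pipettes would not help. Before trusting the prediction, collect new data starting ten minutes after each pair's final seal, or five at the very least. Move the cell-attached minute after that pause as well, as a precaution. Then refit the neurons and rerun the simulation.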